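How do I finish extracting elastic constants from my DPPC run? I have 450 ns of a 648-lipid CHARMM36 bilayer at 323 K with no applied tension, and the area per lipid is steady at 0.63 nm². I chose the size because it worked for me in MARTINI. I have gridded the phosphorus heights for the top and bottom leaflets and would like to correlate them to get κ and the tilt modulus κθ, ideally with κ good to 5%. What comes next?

Unfortunately, this analysis needs a bigger bilayer. You can see why without touching the trajectory.

Your box side is L = √(Na/2) = √(648 × 0.63/2) ≈ 14.3 nm. Putting integers into q = (2π/L)√(i² + j²) gives lowest magnitudes of 0.44, 0.62, 0.88 and 0.98 nm⁻¹. You can use only those below 90% of qd, the wavevector where the leaflets' undulations come apart. MARTINI has qd near 1.1 nm⁻¹, so all four just squeezed in. CHARMM36 has it near 0.82, which puts the limit at 0.74 and leaves two points for a three-parameter curve. More frames would only sharpen the same two points.

Here is what I would do.

1. Build about 1,800 lipids, roughly 24 nm across. That gives four usable magnitudes and a borderline fifth. Regard 1,500 as the lower limit even if you relax your precision goal.

2. Equilibrate at zero tension and sample well beyond your current duration. The largest ripples evolve far more slowly than in MARTINI, so 5% may take a microsecond or longer.

3. Take area-normalized Fourier transforms of both grids and calculate C(q) = Re⟨h₊(q)h₋(q)*⟩.

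4. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], using 0.82 nm⁻¹ only as the starting guess for qd.

5. Recalculate 0.9qd and repeat the fit. If three or fewer magnitudes remain, increase the size again. Do make this check, as the recommended counts have not been widely tested.

6. Judge the error by comparing directions with the same |q| and by shifting the range you fit. Some trade-off between qd and κθ is normal for this lipid.

You should land around 26 kT for κ and 60 mN/m for κθ. Don't wait for agreement with your coarse-grained numbers, which should be slightly higher for bending and roughly twice as high for tilt.

If a new run is unaffordable, lipid tilt spectra can use higher wavevectors and give κ at about your present size, although the answer depends on how you define the surface and tilt fields.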